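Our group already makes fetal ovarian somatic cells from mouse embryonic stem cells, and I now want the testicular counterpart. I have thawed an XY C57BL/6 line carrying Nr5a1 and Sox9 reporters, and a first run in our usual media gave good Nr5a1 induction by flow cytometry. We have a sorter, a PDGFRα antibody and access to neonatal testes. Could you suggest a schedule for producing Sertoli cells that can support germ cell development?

The essential addition is the WNT inhibitor IWR1 at 20 μM. Your usual media will otherwise give Foxl2-rich ovarian-like cells from this XY line. Resist removing BMP4 on embryological grounds, since Sertoli-like cells become functional in its presence.

After 42 hours of epiblast-like induction, use supplemented Glasgow's medium, preferably with 10% KnockOut Serum Replacement.

- On day 0, aggregate in 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF.
- On day 2, switch to 3 μM retinoic acid, 30 ng/mL Sonic hedgehog, 1 μM PD0325901, 1 ng/mL BMP4 and 50 ng/mL EGF.
- On day 4, switch to **20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9**.
- Around day 8, collect PDGFRα-negative cells that are bright for both reporters.

Confirm that Amh is higher and Foxl2 lower than in Nr5a1-positive cells grown without IWR1. Then inject sorted cells into neonatal seminiferous tubules, selectively ablate the host Sertoli cells, and culture for five to seven weeks. Look for spermatids in donor-lined tubules, but do not expect mature sperm. This test matters because functional evidence comes from a single line.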